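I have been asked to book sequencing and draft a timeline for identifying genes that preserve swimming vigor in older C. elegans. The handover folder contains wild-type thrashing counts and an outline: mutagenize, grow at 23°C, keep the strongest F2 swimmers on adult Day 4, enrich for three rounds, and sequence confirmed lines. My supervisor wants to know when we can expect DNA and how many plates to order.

There will be no DNA unless those old swimmers reproduce in every round, so I need to settle recovery before promising dates. They will have almost no sperm of their own, which means scheduling fresh, unmutagenized Day 1 males for each selection.

My instinct is to stop there and keep FUdR out of anything I intend to breed. That could shrink my pool, though. A single day on the drug around the start of adulthood can improve the yield of a Day 4 mating, and a thin yield risks losing rare alleles.

I will therefore put each F2 population on 25 µM FUdR at 48 hours after bleaching, rinse it onto ordinary seeded plates at 72 hours, and select and mate at 144 hours.

I cannot budget on an assumed gain, as the effect has little independent support. My first job is a wild-type pilot crossing pulse or no pulse with males or no males. I will record live progeny per mother and the proportion with any. Dividing the number of breeding parents I want by that proportion gives my collection target. The plate order follows from that, and the sequencing date stays provisional until lines pass retesting.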